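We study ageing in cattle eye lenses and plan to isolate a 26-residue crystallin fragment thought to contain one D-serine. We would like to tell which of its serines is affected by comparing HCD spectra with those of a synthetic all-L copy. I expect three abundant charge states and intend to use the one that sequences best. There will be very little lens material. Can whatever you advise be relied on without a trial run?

Picking the best sequencing charge is customary, but it can hide the site. Liraglutide's 3+ fragments completely without revealing central D-residues, while its 4+ marks them with stronger doubly charged y ions. Without a trial, you can rely on two rules: never exclude a D-residue on a flat profile, and confirm positions with synthetic epimers. Whether any charge works for crystallin needs testing. Compare a known central epimer with your all-L copy at each charge, scanning energy. Spend lens material only on a setting giving a reproducible difference near that site, and otherwise change methods.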